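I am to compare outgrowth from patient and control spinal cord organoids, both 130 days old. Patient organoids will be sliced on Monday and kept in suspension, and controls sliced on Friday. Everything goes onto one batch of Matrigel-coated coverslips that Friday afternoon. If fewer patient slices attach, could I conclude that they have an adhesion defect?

Uneven coating is the obvious worry, but both lines share one batch. What they don't share is the week before the test. Living things carry their recent circumstances into an assay, however uniform it is. Mice housed alone before watching others learn a fear later freeze less than group-housed observers in the same test, for unknown reasons.

My patient slices get four extra days afloat. Mature brain organoid slices held that way can fail to stick to coated glass, possibly because the cut face heals. I suspect spinal tissue could too, so I might blame the genotype for my timetable.

I'll keep both lines whole until Friday, cut them together and plate after 1–3 hours of recovery. I'll accept some necrosis, since in brain slices the dead centre tends to drop out and leave a ring that sprouts. Plating a few Monday-cut controls alongside should show whether the wait matters here.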